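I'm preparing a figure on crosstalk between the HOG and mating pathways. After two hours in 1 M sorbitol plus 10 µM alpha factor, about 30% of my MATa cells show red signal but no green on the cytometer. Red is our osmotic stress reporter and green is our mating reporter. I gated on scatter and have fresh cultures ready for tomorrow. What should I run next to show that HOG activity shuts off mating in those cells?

First establish whether those cells are alive. Your treatment can kill roughly one cell in three, and dead yeast can emit red light while making no green reporter. Scatter gating may retain them. Tomorrow, include 0.75 M KCl with the same pheromone dose, which usually kills several times fewer, though your strain may differ. At two hours, stain both treatments with 0.01% methylene blue and image several hundred cells. Report the blue fraction and score colours only in unstained cells. Make KCl your default, and pursue shutoff only if living red-only cells remain.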